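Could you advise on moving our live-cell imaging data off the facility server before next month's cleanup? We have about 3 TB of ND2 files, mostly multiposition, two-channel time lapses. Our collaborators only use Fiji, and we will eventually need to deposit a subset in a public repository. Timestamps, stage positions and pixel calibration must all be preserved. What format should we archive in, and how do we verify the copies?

Archive the original ND2 files, which preserve all your metadata and open in Fiji through Bio-Formats. The BioImage Archive accepts ND2, so convert to OME-TIFF only if your chosen repository requires it, and check that the metadata survive.

Make two copies in separate locations using rsync or Robocopy, allowing roughly eight to twelve hours each over gigabit Ethernet. Generate SHA-256 checksums on the server, verify both copies against them, and keep that list with the data. Matching checksums mean the files are identical, metadata included.

Before the cleanup, have a collaborator open a few files as virtual stacks with OME-XML display enabled, and compare timestamps, stage positions and pixel size with NIS-Elements. Bio-Formats occasionally misreads multiposition metadata, so export those values while you still have the Nikon software.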